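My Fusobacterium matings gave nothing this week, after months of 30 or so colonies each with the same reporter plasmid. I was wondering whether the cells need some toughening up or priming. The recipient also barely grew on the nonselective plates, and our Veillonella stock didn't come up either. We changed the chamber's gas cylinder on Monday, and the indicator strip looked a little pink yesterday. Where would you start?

Start with the chamber, because oxygen is very likely the problem. A pink strip and two struggling anaerobes just after a cylinder change all point that way. The cells don't need toughening or priming, and I'd leave your protocol alone.

1. Read the new cylinder's label. It should match your usual mix, typically about 5% hydrogen, with 5 to 10% carbon dioxide in nitrogen. Without hydrogen the catalyst can't remove oxygen, so replace it if it's wrong. Check that the valve is open and gas is flowing.
2. Look for a leak. Brush soapy water over the regulator and any fittings disturbed on Monday, then inspect the gloves and airlock seals. Unusually fast gas use or a sagging chamber is a giveaway.
3. Regenerate or replace the catalyst, which moisture and sulfide from Fusobacterium gradually weaken. About two hours at 160°C is typical, but follow your manual. Refresh the desiccant too.

Then purge with the correct mix and put in a new strip. If you have a gas monitor, low hydrogen suggests a supply problem, while persistent oxygen despite normal hydrogen suggests the catalyst or a leak. Wait until the strip stays colorless overnight, and replace the exposed media with fresh plates and broth prereduced for at least a day.

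The quickest biological check is to streak both organisms in duplicate, with one set in the chamber and one in a jar with a fresh anaerobic sachet. Growth only in the jar confirms the chamber fault, and you can use jars while it's being repaired. If both sets fail, look at the medium batch and then the stocks.

Restart the recipient from the freezer, and keep your master vials out of the chamber until it's fixed. Once growth is back to its normal speed, repeat the usual mating, and I'd expect your 30 or so colonies to return.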